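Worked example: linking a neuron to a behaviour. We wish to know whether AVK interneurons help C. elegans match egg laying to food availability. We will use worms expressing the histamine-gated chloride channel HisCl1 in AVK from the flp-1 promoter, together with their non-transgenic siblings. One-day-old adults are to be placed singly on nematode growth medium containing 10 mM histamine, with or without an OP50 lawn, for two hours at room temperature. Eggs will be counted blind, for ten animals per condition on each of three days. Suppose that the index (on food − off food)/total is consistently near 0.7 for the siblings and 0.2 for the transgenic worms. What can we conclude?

An index of 0.7 means about 5.7 times as many eggs on food as off it, whereas 0.2 means only 1.5 times as many. I am looking for anything besides AVK silencing that could cause so large a change.

Could histamine itself do it? Both groups receive 10 mM for the same time, and the siblings still respond strongly to food. Any effect of the lawn on histamine uptake is also shared, and this dose is ordinarily sufficient for silencing with or without food. Histamine alone therefore doesn't explain the gap.

The transgene is the difference that doesn't cancel. To explain the result, the unliganded channel or its array would have to remove most of the food response. C. elegans is not known to use histamine as a transmitter, HisCl1 has little activity without it, and siblings share their background and rearing. An array effect is possible, but one this large seems unlikely. Transgenic worms on histamine-free plates would be an easy confirmation, and I would expect an index near 0.7.

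I also consider the ratio itself. A uniform proportional change in laying cancels, so general sluggishness would not lower it unless laying nearly stopped, which the counts would make obvious. However, the index can fall through more laying off food or less laying on food, so I need those counts to describe the direction.

I would conclude that acutely silencing AVK substantially weakens the dependence of egg laying on food, supporting a role for AVK activity in matching the two. More eggs off food would mean that AVK normally restrains laying when food is absent, while fewer on food would mean that it promotes laying there. The result doesn't establish that AVK senses food directly or that FLP-1 peptides carry the signal.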